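A cytometrist would naturally assume that dividing cells bearing F4/80, the usual macrophage marker, are dividing macrophages. In cold-exposed brown fat, I read, dendritic cells carry it too and probably supply most of the division signal. What I take from this is that a pooled number can be driven by members nobody knew the label included.

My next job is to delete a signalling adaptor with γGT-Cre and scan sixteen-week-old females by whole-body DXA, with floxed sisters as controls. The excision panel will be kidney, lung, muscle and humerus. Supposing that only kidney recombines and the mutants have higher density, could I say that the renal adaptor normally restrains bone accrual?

My label is the driver, and my pooled number is the scan. The scan includes vertebrae, about which a humerus says little. Fused or wedged vertebrae could push projected density either way, so even an increase might be falsely credited to kidney.

I couldn't say it yet, because γGT-Cre can recombine in spine while sparing long bone. Whether that would harm my mice is unknown, as the link to deformity is inferred from one gene. I'll test lumbosacral spine separately in several animals, score tails from birth and radiograph every spine. I'll report limb density apart from spinal density, and mark the whole-body value as potentially confounded if the spine recombines.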